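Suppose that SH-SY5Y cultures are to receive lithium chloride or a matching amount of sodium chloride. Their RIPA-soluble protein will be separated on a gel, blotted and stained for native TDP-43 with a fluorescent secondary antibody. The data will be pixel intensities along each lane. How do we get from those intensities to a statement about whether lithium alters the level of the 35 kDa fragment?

Write each band's intensity as I = k × A + B, where A is the amount of protein, k is the detection response for that species, and B is background.

Full-length TDP-43 is plentiful, so its signal easily clears the noise in B. The fragment is scarce, so its signal may not. A bright 43 kDa band therefore guarantees nothing at 35 kDa, and two blank regions can conceal different amounts.

Detection must thus be tested at 35 kDa itself. In such lysates, Abcam ab57105 reveals a faint band there that Proteintech 10782-2-AP does not reliably reveal, for unknown reasons. Evidence is limited and varies between laboratories, so start with ab57105 but probe duplicate control, lithium and TDP-43 knockdown lanes with both, viewing them overexposed.

Lowering A should lower I − B, so require a band that falls with knockdown, which supports but does not prove its identity. Also require enough control signal to measure a decrease.

Use an antibody that meets both requirements, dividing unsaturated I − B by the loading control and, separately, by full-length signal. If neither does, report the fragment as undetected, not absent.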